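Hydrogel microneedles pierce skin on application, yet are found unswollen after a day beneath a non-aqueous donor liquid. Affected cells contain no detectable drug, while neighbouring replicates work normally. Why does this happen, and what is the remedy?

Most likely, the needles lift out before they swell, cutting them off from skin fluid. The donor liquid supplies no water, so the hydrogel cannot swell or carry drug. Small differences in seating explain why only some cells fail.

1. If arrays have lifted or have oily undersides, clamp a rigid, open steel grid over them before dosing, since a loose weight can still let them out. Rest it on a spacer ring that allows swelling, starting at 0.5 mm and adjusting to your backing.
2. If they stay dry even before dosing, suspect shallow insertion or skin recoil. Insert on a firm support and avoid flexing the skin afterwards.
3. If they remain seated, check for dried skin or receiver bubbles, then rehydrate and refill.

A failed array that swells in buffer clears the polymer. If lifting persists, allow 15 to 30 minutes of swelling before dosing, or confine the liquid in a well above the array.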